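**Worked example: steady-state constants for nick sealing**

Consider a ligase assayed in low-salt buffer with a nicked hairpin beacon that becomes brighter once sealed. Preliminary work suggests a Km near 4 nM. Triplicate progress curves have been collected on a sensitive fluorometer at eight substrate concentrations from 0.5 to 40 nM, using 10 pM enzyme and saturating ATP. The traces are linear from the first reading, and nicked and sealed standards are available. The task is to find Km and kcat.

The standard analysis applies to all eight concentrations. Beacon signals can lag and imitate inhibition when substrate reaches a few hundred nanomolar, a loosely established limit that can force a shortened series and a gel check. This series reaches ten times Km at just 40 nM, and its traces show no delay, so neither precaution is needed. Divide each initial slope by the difference between the sealed and nicked calibration slopes, fit v = Vmax[S]/(Km + [S]), and divide Vmax by the enzyme concentration to obtain kcat.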